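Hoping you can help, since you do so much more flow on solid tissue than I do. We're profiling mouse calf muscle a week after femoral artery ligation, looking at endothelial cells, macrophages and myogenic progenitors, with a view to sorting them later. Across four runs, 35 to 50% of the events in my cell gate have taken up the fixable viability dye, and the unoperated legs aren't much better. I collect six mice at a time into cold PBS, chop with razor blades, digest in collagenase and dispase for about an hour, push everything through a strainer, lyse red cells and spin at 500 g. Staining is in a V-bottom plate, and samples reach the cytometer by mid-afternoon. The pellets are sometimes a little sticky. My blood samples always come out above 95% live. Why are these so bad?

My best bet is that many of those dead events are muscle fibre fragments, which take up the dye and overlap cells on scatter. Blood has no equivalent debris, and your unoperated legs point to the preparation.

To check, add DRAQ5 or Hoechst to an aliquot and measure viability among nucleated singlets, then within the CD45 and CD31 populations, since free myonuclei also score as dead. If those populations are above roughly 85% live, you mainly need cleanup. Spin at 50 g for a minute or two and keep the supernatant, or use a debris removal gradient, checking recovery of all three cell types.

If they really are dying, suspect mechanical damage first. Mince with sharp scissors, triturate gently and let the suspension drain through 70 and 40 µm strainers without pushing. Sticky pellets suggest released DNA, so include about 100 µg/mL DNase I in the digest, with calcium and magnesium, and save EDTA for later washes.

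Waiting and lysis come next. Try two mice, hold tissue in cold medium with serum, and skip lysis or limit it to a minute. Do the viability stain in protein-free PBS. Your 500 g spin is fine.

For sorting, use a 100 µm nozzle and collect into serum-containing medium. Even a messy preparation can sort well with a calcein-positive, DAPI-negative gate.

If sorted satellite cells survive poorly, try a 40-minute digest, moving released cells to ice halfway, with 10 µM SB202190 and 2.5 µM SP600125 from harvest through sorting. These inhibit p38 and JNK, stress kinases that digestion activates. The benefit in ischaemic muscle is uncertain, so compare with DMSO alone, and omit them when measuring stress or inflammatory responses.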